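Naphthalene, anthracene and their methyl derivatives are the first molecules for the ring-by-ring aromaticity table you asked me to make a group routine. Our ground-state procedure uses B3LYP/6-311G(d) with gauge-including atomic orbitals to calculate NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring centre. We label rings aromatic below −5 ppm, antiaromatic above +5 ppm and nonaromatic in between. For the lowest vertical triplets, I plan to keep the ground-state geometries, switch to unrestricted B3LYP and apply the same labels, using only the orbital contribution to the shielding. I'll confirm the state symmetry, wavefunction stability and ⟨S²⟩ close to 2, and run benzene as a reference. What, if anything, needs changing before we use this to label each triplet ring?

The labels will be meaningful if the calculation finds the right triplet, computes the appropriate quantity, and is accurate enough to place each ring on the correct side of ±5 ppm.

The first two conditions are well covered. Ground-state geometries are correct for vertical states, and the symmetry, stability and ⟨S²⟩ checks guard against a wrong or contaminated solution. The orbital contribution is the appropriate measure of induced currents. Methyl groups can make the two faces inequivalent, but that should matter only for borderline values. Neighbouring rings contribute to each probe, as they do in the ground state, so the labels describe the local magnetic response rather than an isolated ring current.

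Accuracy, however, is simply inherited from the ground-state routine. There, the response is mainly diatropic and the values lie far beyond the threshold, so sizeable errors leave the labels unchanged. A triplet has a strong paratropic contribution, governed by low-lying excitations and roughly inversely proportional to their energies. It is therefore sensitive to the fraction of exact exchange and to correlation missing from a single determinant. A stable solution with ⟨S²⟩ near 2 can still substantially exaggerate it.

Would that change a label? For a strongly paratropic ring it probably would not. In anthracene, however, the unpaired electrons are concentrated towards the central ring, and the outer rings may have a modest net response from opposing contributions. An error of several ppm could move them between categories, and the methyl derivatives would inherit it. Benzene cannot exclude this. Its large positive value would survive a large error, and its vertical triplet involves degenerate orbitals that one determinant represents poorly.

The triplet labels therefore need one calibration before the routine is adopted. Calculate NICS(1)zz for triplet naphthalene and anthracene with full π-space CASSCF at the same geometries and basis. Since CASSCF has its own errors, extend the B3LYP labels to the derivatives only for ring types where the methods agree, and report the others as numerical values marked method-dependent.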